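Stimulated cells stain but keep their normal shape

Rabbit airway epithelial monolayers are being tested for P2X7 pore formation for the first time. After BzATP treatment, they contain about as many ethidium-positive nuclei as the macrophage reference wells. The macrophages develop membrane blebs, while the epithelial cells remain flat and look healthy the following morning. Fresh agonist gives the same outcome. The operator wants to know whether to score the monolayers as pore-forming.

The monolayers may have a limited permeability that passes ethidium but stops bigger molecules. Equal ethidium counts cannot rule this out.

Repeat the assay on both cell types, adding sister wells containing the larger dye TO-PRO-3. Include unstimulated and P2X7 antagonist controls. Follow uptake by time-lapse for at least 20 minutes, looking for a lag behind the reference.

Score the cells as pore-forming only if both dyes show antagonist-sensitive entry. When the reference takes up TO-PRO-3 and the monolayers do not, record that they are ethidium-permeable with no large pore detected under those conditions.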